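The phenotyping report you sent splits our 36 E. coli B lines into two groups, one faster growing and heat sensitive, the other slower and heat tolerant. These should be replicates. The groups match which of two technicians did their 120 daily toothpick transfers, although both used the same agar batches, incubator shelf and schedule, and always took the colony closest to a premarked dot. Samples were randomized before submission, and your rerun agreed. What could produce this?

My best bet is that your technicians touch different parts of the colony. Random mutation would scatter the lines, whereas two clean groups suggest shared ancestry or consistent selection. I'd consider these in order:

- The growing edge is thought to favor fast growth and the starved center stress survival, so habitual center picking could give your slower, heat tolerant group. Resuspend the whole colony in PBS and streak from that.
- Each technician may have started from a separate colony or vial, one already carrying a mutation. A single change, in rpoB for example, can affect both growth and heat tolerance. If so, compare each set with its own founder.
- One set may have been replaced through a mislabeled stock, a restart or cross-contamination. You would need to resume from the last verified freeze.
- Other handling may have imposed selection. Heavy streaks produce merged colonies that widen the bottleneck and favor fast growers, while picks still hot from a sterilizer could favor heat survivors.

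First watch both people transfer, noting where the toothpick lands, then standardize their technique. If they pick different regions, report that and analyze the sets separately.

Next, sequence three or four lines per group alongside the ancestor. Identical mutations throughout a group indicate a common founder, while extensive differences indicate another strain. Different mutations in the same genes point to selection.

Also test the ancestor and your earliest frozen samples for growth and heat tolerance, since a split present from the outset separates a founder difference from later selection or replacement. If you have to restart, found every line from one verified colony and rotate lines between technicians.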